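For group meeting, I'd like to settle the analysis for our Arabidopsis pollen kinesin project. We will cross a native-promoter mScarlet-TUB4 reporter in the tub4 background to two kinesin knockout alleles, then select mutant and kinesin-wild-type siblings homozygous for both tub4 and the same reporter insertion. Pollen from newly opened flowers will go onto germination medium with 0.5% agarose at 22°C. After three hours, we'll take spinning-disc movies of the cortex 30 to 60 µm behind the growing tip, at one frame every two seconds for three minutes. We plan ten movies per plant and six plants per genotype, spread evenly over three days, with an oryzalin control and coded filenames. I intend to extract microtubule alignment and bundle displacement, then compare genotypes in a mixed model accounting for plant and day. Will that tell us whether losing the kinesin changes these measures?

The comparison depends on the genotypes differing only in the kinesin, so the reporter is our first suspect. Tagged tubulin could alter microtubule behaviour, particularly without endogenous TUB4, but our siblings share both the insertion and the tub4 background. That limits the conclusion to the reporter line without favouring either group. An unrelated mutation could travel with one knockout, though it would be unlikely to explain agreement between two alleles. Because the parents are homozygous, we also avoid filming a mixture of pollen genotypes that we cannot tell apart.

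Could growth masquerade as bundle movement? The tip will advance during three minutes, but pollen tubes extend at the apex, so the wall beside our imaging region stays put. At 30 to 60 µm back we should be in the shank, where cortical bundles are well established. Two-second frames might miss fragments swept along by streaming, yet should comfortably follow the slower cortical movements we want. Ninety or so spinning-disc exposures are a modest light dose, and oryzalin will help confirm that the structures we measure are microtubules.

Germination varies from day to day, but spreading genotypes evenly across days keeps that from becoming a genotype effect, while coded filenames protect the scoring. The plant term stops us counting ten movies as ten independent replicates. With six plants per genotype we could miss a subtle change, and we cannot know how subtle until we see the variation between plants, but the confidence intervals will show that limit.

We can take the plan to group meeting as it stands. A consistent shift in both alleles against their wild-type siblings would be good evidence that losing the kinesin changes alignment or displacement in this region of growing tubes, while narrow intervals around zero would argue against a substantial effect.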